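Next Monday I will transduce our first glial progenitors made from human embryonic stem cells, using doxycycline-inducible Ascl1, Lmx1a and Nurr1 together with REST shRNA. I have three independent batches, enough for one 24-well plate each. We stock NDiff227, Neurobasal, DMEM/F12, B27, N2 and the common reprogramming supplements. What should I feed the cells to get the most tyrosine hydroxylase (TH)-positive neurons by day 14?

Most people would reach for NDiff227 with CHIR99021, SB431542, LDN193189, Noggin and valproate, familiar from fibroblast work. Fibroblasts do benefit from chemical help, but with your cells that choice could forfeit around nine tenths of the attainable TH-positive neurons. Use Neurobasal with B27 and none of those five.

On Tuesday, add 2 µg/mL doxycycline to the glial medium, and never withdraw it. Change base on day 3, supplying the customary 2 ng/mL GDNF, 10 ng/mL NT-3, 2 µM LM22A-4 and 0.5 mM dibutyryl-cAMP. Resist priming with CHIR99021, since even the first week's exposure reduces yield.

The leading media are not firmly ranked, so use your plates to check. In each batch, pair NDiff227, B27/Neurobasal and N2/DMEM/Neurobasal with the whole cocktail, the cocktail minus CHIR99021, or no cocktail, in duplicate.

Judge by TH counts per well and the TH-to-TAU ratio, as TAU itself barely separates the conditions. Follow up with DDC staining and potassium-evoked dopamine release near three weeks. Include GFAP and Ki67, and expect some proliferating glia.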